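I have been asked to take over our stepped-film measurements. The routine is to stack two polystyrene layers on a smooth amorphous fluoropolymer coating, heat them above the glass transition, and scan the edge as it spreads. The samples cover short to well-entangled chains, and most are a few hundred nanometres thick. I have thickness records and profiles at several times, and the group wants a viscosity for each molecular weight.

My first decision is the boundary condition, because it can change the answers severalfold. Levelling produces far less slip than dewetting, probably because some chains stay adsorbed, but I need to compare what remains with the film thickness.

For N monomers per chain, I will estimate the slip length from 1/b = 1/b_ideal + 1/b*, where b_ideal = aN[1 + (N/Ne)²] and b* = aNe/n. The values a = 0.3 nm, Ne = 517 and n = 0.45 belong together, so I must not substitute a textbook Ne. They give about 30 nm at 10 kg/mol, but a plateau near 300–350 nm above roughly 100 kg/mol. Monomer size times monomers between entanglements sets that scale.

A no-slip fit returns the viscosity divided by about 1 + 3b/h₀, with h₀ the base thickness plus half the step. For long chains at 200 nm, I would be sixfold low despite a convincing fit.

I will therefore anneal matching films on bare silicon alongside, obtain viscosity there with b = 0, and hold it fixed while fitting b on the coating. Different thicknesses should return the same b.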